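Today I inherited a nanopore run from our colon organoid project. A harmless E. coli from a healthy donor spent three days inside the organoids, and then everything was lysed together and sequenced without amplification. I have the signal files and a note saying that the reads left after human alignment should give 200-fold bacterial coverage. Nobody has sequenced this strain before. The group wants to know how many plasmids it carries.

That coverage figure assumes every leftover read is bacterial, but all I know is that the aligner couldn't place them. Many could be human repeats or poor reads. If I assemble the lot, I risk a knotted chromosome and circles of human DNA that I would count as plasmids. I need positive evidence of origin. Since nothing was amplified, the E. coli molecules still bear Dam 6-methyladenine, which the human ones lack.

I'll go back to the signal and basecall with the 6mA model for this flow cell, staying in BAM so the MM and ML tags survive. Then I'll realign to a complete human assembly plus mitochondria and hold the matches as negative controls.

Having no strain reference is fine, because I can find Dam sites in the reads themselves, roughly every 256 bases. Dcm would be too vulnerable to basecalling errors. I'll let M be the sites with probability above 0.8 and U those below 0.2, and compute M/(M + U) per read.

My provisional rule is three or more called sites and a score of at least 0.5. None of these cutoffs is validated, so I'll overlay the human and leftover histograms and move the threshold into the dip below the methylated peak, excluding nearly all human reads. Passing bases divided by about five million gives my real coverage. Any subsampling comes after that, followed by assembly.

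Before counting plasmids, I want a simple graph, a dam gene, and methylation without human repeat matches on every candidate. A small or site-poor plasmid could end up among the rejects, so claiming absence requires searching those and doing PCR. A Dam-negative strain would defeat this plan, and a second Dam-positive species would pass too.

Support comes from just one strain on older pores. I'll judge the benefit here by also assembling all the leftovers and a random draw as large as my selection.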